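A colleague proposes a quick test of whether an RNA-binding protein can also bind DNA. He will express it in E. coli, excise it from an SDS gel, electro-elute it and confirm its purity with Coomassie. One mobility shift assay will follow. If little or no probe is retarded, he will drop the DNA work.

This plan risks dismissing a real binder. Coilin purified this way looks clean yet carries bacterial RNA that obscures its DNA binding. That is established only for coilin, but he should exclude it here. He should assay RNase-pretreated and mock-treated aliquots together, controlling for false shifts with probe plus RNase and with treated protein lacking probe. The treated sample must stay soluble and show no RNA on stained agarose. Otherwise he can try anion exchange, or on-column urea washes and refolding, then repeat those checks. Until they pass, keep the DNA work open.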